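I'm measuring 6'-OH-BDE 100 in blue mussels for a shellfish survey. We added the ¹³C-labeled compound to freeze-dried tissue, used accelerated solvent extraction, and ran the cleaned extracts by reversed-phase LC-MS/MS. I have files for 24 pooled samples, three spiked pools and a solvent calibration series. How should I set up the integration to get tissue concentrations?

These chromatograms record a compound that partly changes during preparation. Native and labeled 6'-OH-BDE 100 both form an unidentified OH-pentaBDE that elutes slightly earlier in the same transitions. Accelerated solvent extraction enhances this, so integrating only the standard's peak loses signal and risks false negatives.

Confirm the pair in your spiked mussels, then locate it from the label in every injection. For standards, blanks and samples, calculate R = (native parent + product areas)/(labeled parent + product areas), and calibrate with that. Equal response is unverified, so report spike recoveries too.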